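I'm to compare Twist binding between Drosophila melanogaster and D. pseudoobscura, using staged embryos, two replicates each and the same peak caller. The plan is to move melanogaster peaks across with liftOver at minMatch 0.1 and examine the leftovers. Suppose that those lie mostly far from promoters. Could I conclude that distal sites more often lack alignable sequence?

I'd be characterising whatever one tool failed to find. Every practical matching procedure loses some true matches through its own filtering, so a pattern among its rejects may say as much about the tool as about the material.

My tool is a single chain set. In human-mouse work, chains leave out many regions that another pipeline aligns, and I suspect that fly chains do too. My leftovers would then be too numerous, and if the misses favour distal sites, I'd overstate the contrast. So far I could say only "not mapped by liftOver".

To call anything non-alignable, I need it to fail twice. I'll get a multispecies fly alignment built independently of these chains, match assemblies, and query every peak, accepting one base aligned to pseudoobscura. After checking neighbouring genes for some rescues, I'll redo the promoter comparison with peaks that both sources miss. A real distal excess should survive there.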